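Within about ten seconds, certain swimming bacteria clear the space around a needle leaking acid. Deleting one acid receptor can leave this escape intact, because another still steers the cells away. Only deleting both abolishes it. In general, a behaviour with two sufficient supports survives the loss of either, making each look needless.

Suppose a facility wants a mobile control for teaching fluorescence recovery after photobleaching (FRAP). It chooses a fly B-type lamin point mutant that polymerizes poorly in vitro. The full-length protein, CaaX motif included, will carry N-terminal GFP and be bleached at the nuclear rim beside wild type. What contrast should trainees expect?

Here too, one support is removed and only the final behaviour is watched. Polymerization corresponds to the deleted receptor, and staying at the rim to escape. The remaining receptor's counterpart is the farnesyl group added to CaaX, which fastens lamin to membranes. Trainees may see little contrast, and wrongly infer that the mutant assembles normally in cells.

Farnesyl anchoring can mask defective assembly or import in FRAP as well as in rim localization, although the evidence comes from a single mutant. Before adopting this control, prepare wild type and mutant both with intact CaaX and with its cysteine replaced by serine. Compare within each pair, in matching compartments, using free GFP as the mobility reference. A masked defect should emerge in the serine pair.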